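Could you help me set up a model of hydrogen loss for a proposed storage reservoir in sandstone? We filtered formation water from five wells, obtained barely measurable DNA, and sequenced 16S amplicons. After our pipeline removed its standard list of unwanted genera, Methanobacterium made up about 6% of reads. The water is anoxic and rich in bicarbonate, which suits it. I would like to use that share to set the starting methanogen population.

First establish that the reservoir holds that population. Methanogens also appear in extraction blanks, and contaminant lists, built mostly from bacterial work, let them through. At your DNA yields, suitable chemistry and a 6% share cannot settle their origin.

Sequence field, extraction and no-template controls with your sample primers, confirming that these cover archaea. Compare unfiltered counts and prevalence for each Methanobacterium variant. Model it as a probable resident if it recurs in samples and is absent from controls. If you kept no controls, test leftover reagents from the same lots as a partial check, and run scenarios with and without resident methanogens.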